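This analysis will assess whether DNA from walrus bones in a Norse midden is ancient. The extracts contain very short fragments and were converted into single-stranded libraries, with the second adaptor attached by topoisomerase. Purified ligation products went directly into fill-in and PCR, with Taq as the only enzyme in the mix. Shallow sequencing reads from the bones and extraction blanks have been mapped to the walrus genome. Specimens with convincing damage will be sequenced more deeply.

Damage profiles can mislead when adaptor dimers are digested with uracil-DNA glycosylase and APE 1, which can erase the 3′ C-to-T rise even after the sample strand has been copied. These libraries met neither enzyme, and Taq reads through uracil, so the standard interpretation applies. We will plot substitution frequencies separately from each read end and expect C-to-T to rise at both. Specimens showing that pattern, with clean blanks, will advance. Weak damage will count against a specimen in the usual way, and no change of preparation is needed.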